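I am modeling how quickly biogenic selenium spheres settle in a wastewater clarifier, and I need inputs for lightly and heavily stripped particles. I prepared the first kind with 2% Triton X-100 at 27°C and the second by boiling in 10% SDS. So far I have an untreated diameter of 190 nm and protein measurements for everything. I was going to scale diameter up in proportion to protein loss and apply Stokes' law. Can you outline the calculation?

Replace that scaling with measured sizes, because it could reverse your settling order. The lightly stripped Triton sample may be the more aggregated one. Stokes velocity depends on diameter squared, so doubling diameter at fixed density quadruples the prediction.

Start with three independent batches and matched washes. Compare untreated and Triton portions with SDS portions boiled for 0, 10 and 30 minutes. That series matters because SDS sometimes enlarges particles step by step and sometimes makes no significant difference, even from the same strain, with no known explanation.

Collect size, polydispersity and zeta potential in water in triplicate, and search several electron microscope fields for clumps. Keep highly polydisperse light-scattering diameters out of the model. Measure settling directly for those samples, particularly as porous clusters have a lower effective density.

Define stripping through separate assays of pellet-bound protein, carbohydrate and lipid, since the cap is rich in lipid. Use 1 − treated/untreated on a dry-mass basis.

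These patterns are not consistent across labs, so test yours before extending the model to the clarifier.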